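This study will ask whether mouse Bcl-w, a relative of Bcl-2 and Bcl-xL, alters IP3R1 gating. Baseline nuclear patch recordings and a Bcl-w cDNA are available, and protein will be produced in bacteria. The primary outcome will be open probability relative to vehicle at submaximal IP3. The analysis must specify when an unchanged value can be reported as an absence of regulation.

The customary approach removes the hydrophobic tail to ease purification, but this risks a false negative. Limited evidence indicates that purified Bcl-xL needs its anchor to inhibit IP3R1 while Bcl-2 does not, so neither predicts Bcl-w. Our primary analysis will therefore use full-length protein, with the truncation as a comparator. Each batch must have an intact mass that excludes tail clipping and must suppress Bax-driven dye release from liposomes. Good folding or thermal stability will not qualify a batch. Only qualified batches can support a finding of no effect under these conditions.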